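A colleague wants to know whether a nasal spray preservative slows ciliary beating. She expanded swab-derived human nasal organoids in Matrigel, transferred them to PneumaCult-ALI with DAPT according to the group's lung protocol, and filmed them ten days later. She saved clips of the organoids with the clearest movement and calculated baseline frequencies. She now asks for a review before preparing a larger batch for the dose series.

The dose series needs reliably ciliated cultures, and selected clips cannot establish that. She should count beating across all organoids and note how many have cavities. The lung protocol relies on hollow starting material. Nasal organoids are mostly solid and can finish it nearly motionless, probably for lack of internal space for cilia.

For the next batch, she should follow ten days of expansion with four days of lumen opening. The medium is Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, free of growth factors and inhibitors and renewed after two days. Having verified more numerous, larger lumens, she can begin complete PneumaCult-ALI plus 10 µM DAPT, changed every second day. Dense beating should follow in 6–10 days, and dosing should take place on a fixed day shortly afterward.

This does not succeed in every lab, so she should first compare beating fractions under both schedules. Its influence on beat frequency is unmeasured, which makes identical preparation of preservative and vehicle wells essential.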